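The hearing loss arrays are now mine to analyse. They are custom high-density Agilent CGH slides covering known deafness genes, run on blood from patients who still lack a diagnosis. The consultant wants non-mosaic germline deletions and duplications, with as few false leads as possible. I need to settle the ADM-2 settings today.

Anyone's first instinct would be threshold 8, but that could cost me half the true findings. Short variants often barely clear 6, while lengthy, low artifacts accumulate higher scores. So I'll use 6, allowing two probes upward and absolute mean log2 ratios over 0.3. Then I'll demand near single-copy amplitude, +0.5 or −0.8, from a third of each call's probes (two when there are three). I'll read every profile with a colleague and confirm findings by qPCR. The rule is thinly validated, so I'll try it on our small known variants first.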